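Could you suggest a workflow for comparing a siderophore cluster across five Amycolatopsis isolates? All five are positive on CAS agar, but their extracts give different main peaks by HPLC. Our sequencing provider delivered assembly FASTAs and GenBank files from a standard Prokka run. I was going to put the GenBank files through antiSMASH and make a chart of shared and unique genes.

Use the FASTAs instead:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir iso1 iso1.fasta`

Standard Prokka deletes coding sequences that overlap a predicted RNA, including a questionable tRNA on the opposite strand. A gene shared by all five isolates could therefore appear lost in some. antiSMASH would accept that gap even with gene finding enabled, since it only calls genes on unannotated records.

Run all five this way, compare proteins and gene order, and transfer locus tags afterwards by position and strand. Check each empty cell with tblastn before charting it.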